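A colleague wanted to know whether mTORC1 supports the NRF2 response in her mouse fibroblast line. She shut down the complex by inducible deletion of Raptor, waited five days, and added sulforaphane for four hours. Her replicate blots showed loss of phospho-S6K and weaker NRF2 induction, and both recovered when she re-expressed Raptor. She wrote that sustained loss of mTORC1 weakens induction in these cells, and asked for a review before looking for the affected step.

Her reading is sound. Doubt would arise if it rested on PP242, which can block NRF2 induction in HEK293T cells when Torin1, rapamycin and starvation do not, probably by acting on another target. Labs differ on this, so anyone using that compound should check it against independent ways of inhibiting mTOR. She used no inhibitor, however, and her rescue ties the change to Raptor. She can keep her sentence, limited as it is to prolonged loss in this line, and go on to examine NRF2 synthesis and degradation.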